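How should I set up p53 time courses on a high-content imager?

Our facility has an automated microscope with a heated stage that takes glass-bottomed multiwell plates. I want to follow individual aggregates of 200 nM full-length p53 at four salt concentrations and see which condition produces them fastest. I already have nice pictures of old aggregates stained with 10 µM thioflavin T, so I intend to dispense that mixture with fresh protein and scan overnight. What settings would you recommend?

Change the mixture before touching the settings: use 1 µM ThT as your starting point in all wells. Your old aggregates had already formed when you stained them. Fresh p53 will have to assemble with the dye around, and 10 µM is enough to hinder that. You could end up comparing four partly inhibited reactions. At 1 µM, individual particles are generally visible without appreciable interference.

Here is the order I would work in.

1. Pass the ThT stock through a filter, then read its absorbance so that you know what you are dispensing.

2. Devote a plate to the dye. The 1 µM recommendation comes from mostly amorphous p53 aggregates at pH 7.2 and 37°C, and it may not hold across your salts. Using the least protein that aggregates measurably, set up 0, 0.5, 1, 5 and 10 µM ThT. When incubation ends, top everything up to 10 µM in equal volumes, so brighter staining cannot compensate for missing aggregates. Choose the lowest dose that was visible during growth and gives the same counts, areas and intensities as the zero wells.

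3. Recover signal with the camera. Take the mean of roughly 50 frames at 50 ms each, and detect objects after bandpass filtering. Score each object as Σ(I − B)/B over its pixels, where I is the pixel reading and B is background.

4. Choose wells wide enough for a 30 µL drop to sit without touching the sides. Humidify and seal the plate, and return to saved positions. Avoid moving samples between plates, because aggregates stick to tips.

5. Let a trial plate run for as long as three days. One night may miss differences between slow conditions.

6. To report aggregate mass, assay what remains soluble and deduct it from the protein you loaded. Where the protein is below its solubility limit, objects may be soluble oligomers, so leave them out of fits to mature aggregates.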